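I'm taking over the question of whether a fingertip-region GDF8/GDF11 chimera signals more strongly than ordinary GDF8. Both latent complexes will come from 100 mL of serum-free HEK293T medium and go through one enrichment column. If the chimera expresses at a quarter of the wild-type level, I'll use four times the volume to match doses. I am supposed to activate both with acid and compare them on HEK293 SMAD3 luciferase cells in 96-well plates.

A quick comparison could make the chimera look stronger just because I added more preparation. Once acid-treated, partially purified HEK293T medium stimulates these reporters even without expressed ligand. Untreated controls won't reveal this, since it appears only after acid.

First, I'll make a mock from 100 mL of empty-vector medium, matching the purification, fractions and final volume.

Second, I'll take mock and buffer alone to pH 2.5 with HCl, wait an hour and neutralize with NaOH. I'll plate them beside untreated mock at both working dilutions and read at 18–24 hours. If everything stays at baseline, I can compare my proteins normally. If buffer signals, I'll correct the neutralization or exchange the buffer and repeat.

Third, if only treated mock signals, I'll run it and both activated proteins with and without 100 nM GASP1. This selective GDF8/GDF11 antagonist blocks most of the signal from GDF8 and chimera preparations while leaving the background. I'll confirm that it silences a comparable dose of pure mature ligand. This tells me whether each response is mostly specific, although the background is still in my samples.

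Should I need a corrected number, I'll first try converting responses to concentrations on each protein's matching mature-ligand standard curve, then calculating:

(concentration without GASP1 − concentration with GASP1) × dilution factor.

That subtraction is of unproven accuracy, so I'll use it only if different dilutions agree and standard spiked into activated mock is recovered.

To avoid the background altogether, I can transfect the reporters with 50 ng per well of plasmid encoding the protease TLL2, then add latent complexes 24 hours later, with mock, GASP1 and no-TLL2 controls. TLL2 activates GDF8 and such chimeras in these cells, though I won't assume it activates every molecule.

If background at the chimera's larger volume is too small to alter the comparison, I'll keep acid. Otherwise, I'll make the comparison with TLL2.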